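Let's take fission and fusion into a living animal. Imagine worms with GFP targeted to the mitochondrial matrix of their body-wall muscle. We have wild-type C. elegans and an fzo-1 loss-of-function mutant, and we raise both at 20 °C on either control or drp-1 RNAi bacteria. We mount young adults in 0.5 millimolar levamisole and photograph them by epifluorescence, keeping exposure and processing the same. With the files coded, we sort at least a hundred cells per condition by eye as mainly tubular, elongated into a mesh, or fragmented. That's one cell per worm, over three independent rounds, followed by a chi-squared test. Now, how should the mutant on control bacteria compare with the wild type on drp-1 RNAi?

Let's draw two opposing arrows. FZO-1 joins mitochondrial outer membranes, and DRP-1 divides mitochondria. If we remove FZO-1, division continues without fusion and we get small, separate pieces. If we deplete DRP-1, which feeding RNAi can do in body-wall muscle, fusion dominates and the network becomes more connected.

Could sorting by eye mislead us? We might disagree over whether a borderline cell is tubular or meshed, and our categories don't measure size. But to erase this comparison, we would have to routinely confuse scattered dots with connected networks, which is very unlikely. Coding the files also stops our expectations from favouring either group.

We might also wonder about mounting, because long periods under a coverslip can fragment mitochondria. With brief exposure to this modest levamisole dose and prompt imaging, that should be small beside the genetic effects.

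So we expect opposite distributions. The fzo-1 mutant on control bacteria should have overwhelmingly fragmented mitochondria, while the wild type on drp-1 RNAi should shift strongly towards elongated meshes, perhaps with swollen regions and some tubular cells where knockdown is incomplete. With a hundred worms per condition, our chi-squared test should separate them easily.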